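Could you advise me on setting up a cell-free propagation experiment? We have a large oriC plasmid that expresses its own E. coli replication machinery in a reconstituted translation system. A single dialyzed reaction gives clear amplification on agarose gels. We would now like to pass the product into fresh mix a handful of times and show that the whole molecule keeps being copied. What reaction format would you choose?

The customary choice is droplets, to contain faster-replicating deletion products, but that assumes those products must appear. They probably arise when large circles break and are religated, and crowding can suppress them in bulk.

Start with clean template and put 8% (w/v) dextran 200,000 on both sides of the membrane every round. Dilute each finished reaction by its full-length fold amplification. Support is limited to short series, so check against dextran-free reactions for at least three rounds. Move to compartments if smaller bands accumulate despite the dextran.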